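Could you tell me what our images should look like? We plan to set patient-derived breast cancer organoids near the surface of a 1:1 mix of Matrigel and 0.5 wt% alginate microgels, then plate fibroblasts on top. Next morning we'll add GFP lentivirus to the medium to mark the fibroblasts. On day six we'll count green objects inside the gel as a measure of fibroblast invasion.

Expecting only the top layer to turn green means trusting a mixed material to act as a seal. A blend needn't keep the barrier properties of its ingredients, because mixing can change both the routes through it and the surfaces that a particle meets.

Your seal would be the Matrigel, which on its own does prevent almost all transduction once set. If the blend lets vector through, tumor cells will turn green where they sit, and you will overestimate invasion, perhaps finding plenty where there is none.

This particular blend does let it through. With an adequate dose, expect nearly nine in ten of these organoids to contain labeled cells. Dilute alginate may have large pores or bind little protein, though neither is established, and textbook mesh sizes for bulk alginate won't predict it.

Transduce the fibroblasts in a separate dish, select them, and wash them thoroughly before plating. Include organoid-only gels given the final wash, which should stay dark if carryover is negligible. Keep free vector out of the medium above the composite.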